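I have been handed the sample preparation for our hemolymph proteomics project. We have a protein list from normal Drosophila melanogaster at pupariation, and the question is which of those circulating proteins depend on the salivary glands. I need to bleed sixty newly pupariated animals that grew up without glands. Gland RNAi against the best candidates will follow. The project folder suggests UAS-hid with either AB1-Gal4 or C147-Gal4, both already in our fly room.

An ablation reflects every place the driver is active, whatever its label says. Many GawB traps mark salivary glands along with other tissues. That probably explains why AB1 and C147, and also T155 and 34B, give no living larvae with hid. Following the folder would leave me nothing to bleed, even with a large cross.

What I need most is GawB-derived hsp70-Gal4, used with no heat shock. It is already on in the glands through all larval stages, and animals ablated with it can pupariate. I will request the third-chromosome insertion and read the construct details, as I cannot assume that any heat-shock driver will do.

First I will cross it to UAS-nuclear-GFP and look for gland-only signal in each instar at 25°C. Then I will make the real cross, to UAS-hid together with UAS-nuclear-GFP.

Warmth could spread Gal4 through the whole animal, so the cultures stay at 25°C from laying to collection, and under 30°C on the microscope too. Even 29°C, though still specific, is too close for comfort. I cannot add a heat shock or a Gal80ts shift at 30°C or more.

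These larvae may struggle to lubricate food. Both they and the controls will get fresh paste, about half dry yeast and half water, which I will keep damp.

Before bleeding anything, I want to see live hid larvae without visible glands and reporter-only larvae with clear ones. Green nuclei anywhere else would mean unwanted induction.

I have no reliable survival rate, so a pilot comes first. My minimum hatchling count will be sixty divided by the lower confidence bound on the fraction that pupariates. I will also note any delay and when the glands disappear, since both are unknown.

The same hid test will vet drivers for the RNAi, and I will discard any that kills every larva. Passing it still leaves expression in dispensable tissues possible, so missing proteins will only be candidates.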